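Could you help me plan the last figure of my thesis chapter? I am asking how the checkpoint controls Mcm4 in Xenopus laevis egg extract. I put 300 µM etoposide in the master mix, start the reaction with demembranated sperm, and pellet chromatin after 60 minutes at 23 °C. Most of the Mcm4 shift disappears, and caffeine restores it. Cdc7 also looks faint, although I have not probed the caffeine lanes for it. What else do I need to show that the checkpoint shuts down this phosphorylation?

Sperm chromatin loads topoisomerase II rapidly as it decondenses, and etoposide present at that stage traps the enzyme there. The nuclei stay small and bind less Cdc7, even with the checkpoint blocked. Your master mix therefore probably weakens the kinase while also triggering the checkpoint to recruit PP1, the opposing phosphatase. Cdc7 normally has capacity to spare, so losing the shift probably takes both effects.

1. Take etoposide out of the master mix. This is the essential change. Incubate sperm in extract at 23 °C, confirm decondensation and nuclear formation under the microscope, and add drug or vehicle at about 30 minutes. Adjust for each extract, since replication begins soon afterwards.
2. Run additions at 0, 15 and 30 minutes, each with and without 5 mM caffeine. Collect chromatin 40, 60 and 90 minutes after adding sperm.
3. Measure nuclear size and probe for topoisomerase II, Cdc7, Mcm4 and PP1. With late addition, expect normal-sized nuclei, less trapped topoisomerase, more Cdc7 and a roughly normal shift. Confirm checkpoint activation separately, for example with phospho-Chk1.
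4. Cut the Mcm4 measurement box into equal upper and lower halves, and score 100 × upper signal / total signal.
5. Assess rescue for each protein. If caffeine restores the shift but leaves Cdc7 low, report checkpoint-independent Cdc7 loss alongside a checkpoint-dependent fall in phosphorylation. Your present rescue shows that the checkpoint is necessary, but cannot show that it is sufficient.
6. For a demonstration with assembly intact, combine 100 µM aphidicolin with enough PHA-767491 to reduce the shift only partly, roughly 0.75 µM. Expect almost complete loss, reversible by caffeine.

The timing evidence is qualitative, the link between poor assembly and low Cdc7 is inferred, and other labs' results are mixed. Let your own timing series decide what the chapter claims.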